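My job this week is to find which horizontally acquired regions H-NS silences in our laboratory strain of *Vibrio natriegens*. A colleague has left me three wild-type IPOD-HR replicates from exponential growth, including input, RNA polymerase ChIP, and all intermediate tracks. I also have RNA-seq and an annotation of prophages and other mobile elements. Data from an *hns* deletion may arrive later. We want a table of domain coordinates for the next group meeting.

I first need to know which way H-NS moves the signal. In the related *V. cholerae*, AT-rich acquired DNA overlapping H-NS binding is often depleted from the interphase. The positive domains there are silent too, but GC-richer and enriched for metabolic genes. If I called only enrichment, at any threshold, I could present a believable table that omitted much of what we want. Negative domains are my leading candidates, though I will retain both classes.

I will start with conventional settings, smoothing the robust z-scores at 256 bp and 512 bp. A seed needs at least 1,024 bp over which the 512 bp track's median exceeds the 90th percentile of the 256 bp track. The 75th percentile gives me a loose set. I will extend seeds while the median remains above threshold and stop at zero crossings. Then I will negate the scores, recalculate the percentiles, and call a separate negative set.

My essential check is whether each trough already exists in IPOD versus input, because polymerase subtraction can dig holes at heavily transcribed genes. All calls also need low expression or polymerase occupancy, replicate support, and adequate unique input coverage. Badly mapped repeats count as missing.

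I must not filter on AT content yet, or my next test becomes circular. I will compare each class with the rest of the genome for AT content, mobile elements, and any known binding sites through length-preserving permutations. I will also view any known silenced islands directly.

The *V. cholerae* assignment rests largely on ChIP-seq from another strain, so my table will say "candidate." If the deletion data arrive, I will hold the wild-type boundaries fixed and look for more polymerase and transcripts domain by domain, since an average could hide a few responders. Troughs caused by H-NS should rise.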